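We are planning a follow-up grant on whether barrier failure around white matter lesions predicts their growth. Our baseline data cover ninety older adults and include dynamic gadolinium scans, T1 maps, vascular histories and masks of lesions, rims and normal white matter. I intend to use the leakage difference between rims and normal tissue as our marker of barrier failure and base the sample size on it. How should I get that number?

Get two versions of it before sizing anything. The Patlak slope, PS, reflects permeability multiplied by vessel surface, so the raw difference could have you powering the grant on a difference in vascularity.

1. Clear cerebrospinal fluid from the masks by dropping voxels with fluid probability above 0.05 or T1 above 4000 ms.
2. Average each person's concentration curves by region, and fit PS and plasma volume (vp).
3. Compare both across regions. Laboratories disagree on the direction of lesion vp, rim vp and rim PS, so establish yours. Plot PS against vp to check overlap, linearity and similar slopes.
4. Fit `mmrm(PS ~ region + vp + us(region | id), data = d)`, then drop vp and refit. This step matters most, because the rim contrast can shrink considerably when PS and vp rise together.
5. Tabulate regional vp, its effect and both sets of contrasts with confidence intervals.
6. Test their stability. Separate vp into personal means and regional deviations, and add age, sex and vascular risks. Refit with extended Tofts, since Patlak fitting may itself couple the parameters.
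7. Calculate depth from distances as d_cortex / (d_cortex + d_ventricle), divide normal white matter into three equal-volume bands, and compare rims with tissue at matching depth.

Now calculate sample sizes under both contrasts, allowing for their uncertainty. Predicting growth will also need assumptions about growth that baseline scans cannot supply.

If a rim excess withstands adjustment, describe it as suggestive of higher permeability. If it fades, call your marker leakage per tissue volume and leave barrier failure open. Damaged tissue can have fewer, wider vessels that contain more plasma per unit surface, so controlling for vp can erase a true permeability signal. Since your hypothesis concerns the wall itself, budget for vessel architecture imaging and divide PS by the surface it estimates.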